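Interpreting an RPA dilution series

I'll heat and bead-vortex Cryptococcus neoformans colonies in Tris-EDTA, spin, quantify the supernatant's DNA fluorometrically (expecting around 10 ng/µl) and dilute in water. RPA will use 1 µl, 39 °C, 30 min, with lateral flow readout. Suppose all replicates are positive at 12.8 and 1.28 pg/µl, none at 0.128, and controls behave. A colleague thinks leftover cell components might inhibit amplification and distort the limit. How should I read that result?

Read it as a detection limit of 1.28 pg per reaction, the lowest amount tested that was consistently positive, with the transition lying between 0.128 and 1.28 pg. Inhibition by leftover cell material is very unlikely to have set that limit.

Going from about 10 ng/µl to 1.28 pg/µl dilutes the extract roughly 8,000-fold, and reaching 0.128 pg/µl dilutes it roughly 80,000-fold, before the further dilution into the reaction. Polysaccharide, protein and EDTA all fall by the same factors. The pattern also runs the wrong way for inhibition, because the reactions that work contain ten and a hundred times more extract than those that fail.

Running short of template explains the result well. A haploid C. neoformans genome weighs roughly 0.02 pg, so you would be detecting about 60 genome equivalents and missing about six, which is a reasonable place for RPA to drop out. Report the limit as 1.28 pg of DNA from cultured cells per reaction, at 39 °C for 30 minutes, along with the number of replicates.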